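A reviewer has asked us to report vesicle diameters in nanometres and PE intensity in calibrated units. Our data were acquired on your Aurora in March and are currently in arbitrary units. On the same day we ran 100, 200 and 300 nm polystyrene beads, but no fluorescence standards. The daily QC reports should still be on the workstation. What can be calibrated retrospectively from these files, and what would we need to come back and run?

Diameters can probably be estimated from the March files. PE calibration needs a new bead run, and can be applied retrospectively only if the instrument has stayed stable.

For size, the beads must have been acquired with the same scatter gains as the vesicles, be on scale, and be resolved from noise. Enter their certified diameters and median violet side scatter values into FCMPASS, which uses Mie modelling to convert scatter to diameter. Don't read sizes directly off the beads, because polystyrene scatters far more than a vesicle of equal size. State the vesicle refractive index you assume and the resulting detection limit. Three sizes give a thinly constrained fit, especially if the 100 nm peak touches the noise, so a wider set is worth running.

For PE, the daily QC beads have no assigned PE values, but the reports show whether performance has changed. Export those from March onwards and ask us for the service history. If there has been no laser, detector or alignment work and QC is steady, run PE MESF beads or Quantibrite PE with the March acquisition settings, allowing for daily QC gain adjustments. Fit log assigned value against log median intensity, and apply that to the same parameter in the old files, ideally the raw PE peak channel. These beads are much brighter than vesicles, so disclose both the extrapolation and the later calibration date.

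I'd book one session and bring the PE beads, your original sizing beads, NIST-traceable beads spanning roughly 80 to 500 nm, a buffer blank and any remaining vesicles to restain. Running the March QC bead lot, if we still have it, gives a useful extra link between dates.

If the instrument has changed, or the PE beads go off scale at your gains, rerun representative samples with same-day standards and leave the March fluorescence in arbitrary units. Either way, a completed MIFlowCyt-EV checklist will help answer the reviewer.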